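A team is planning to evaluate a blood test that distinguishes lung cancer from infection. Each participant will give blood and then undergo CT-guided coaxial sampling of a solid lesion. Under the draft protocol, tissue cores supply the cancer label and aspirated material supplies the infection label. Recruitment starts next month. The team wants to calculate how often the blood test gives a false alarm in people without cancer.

Reserve part of every aspirate for a formalin-fixed cell block, and label a participant malignant if either it or the cores show cancer.

To see why, note that cores can fail or pass beside tumor. A correct blood result then looks like a false alarm. Let m be the fraction of cancers missed by cores, and r the fraction of those misses detected among aspirated cells. Then:

Fraction missed by both = m × (1 − r).

Culturing all the fluid makes r zero. Examining some helps whenever r exceeds zero, even though the block is the weaker test. With m around a tenth and r around a half, misses drop to about a twentieth. Some rescued cancers have adequate, benign-looking cores, so everyone needs a block.

The procedure follows from this.

1. Fix two or three cores in 10% formalin, requesting organism stains.
2. Replace the gun with a 10 mL syringe and aspirate through the introducer before removing it, even if coring failed, provided the participant is stable. Verify position on the initial scan, because hemorrhage mimics lesion and blood or necrosis masks tumor.
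3. Allocate sterile, unfixed portions to mycobacterial/fungal culture, directly bottled if accepted, and to PCR wherever tuberculosis is plausible. Include an anaerobic bottle when bacteria are suspected.
4. Fix what remains for paraffin embedding. No ideal division is known, so settle volumes with both laboratories.
5. Pursue suspicious lesions despite benign pathology or microbial growth. Finalize labels by surgery, further biopsy, microbiology, or about two years of follow-up, since both cancers and infections still get missed.

Now divide positive blood tests among confirmed noncancer participants by all confirmed noncancer participants.

The value of r rests on thin evidence, especially for ground-glass lesions. Estimate the local gain, m × r, as block-only cancers over all confirmed cancers, scoring inadequate samples as misses. Whether aspiration adds complications or outperforms extra cores is unknown.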